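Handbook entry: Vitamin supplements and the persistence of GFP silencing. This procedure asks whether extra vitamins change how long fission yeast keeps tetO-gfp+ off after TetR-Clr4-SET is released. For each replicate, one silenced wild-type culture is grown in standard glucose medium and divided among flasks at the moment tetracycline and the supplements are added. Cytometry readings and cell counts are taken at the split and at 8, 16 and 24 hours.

Use the ordinary retention calculation for this procedure. Nutrient comparisons become hard to interpret when the treatment changes silencing before release, as happens with git3Δ or prior growth in low glucose. Dividing by the initial off fraction cannot then make the starting chromatin equivalent. Here every flask comes from the same silenced culture and first meets its supplement at release, so all share one starting state.

1. Run GFP-negative cells and set the off gate at their 99th percentile. Keep the gate and instrument settings fixed, so that changes in the off fraction reflect the cells.

2. Record the parent culture's full histogram at the split, alongside an unsilenced control. This documents its silencing and supplies the initial off fraction for all its flasks.

3. Include an unsupplemented flask with tetracycline as the reference. Keep a flask without tetracycline for each condition as well, to show whether silencing holds while the protein remains tethered.

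4. Measure GFP and cell number at each time point. Dilute as needed to keep cells growing exponentially, and record each dilution, because crowded cultures slow down and deplete their glucose.

5. Calculate retention as the current off fraction divided by the parent's initial off fraction. The shared starting population makes these values directly comparable.

6. Calculate doublings as log2 of the dilution-corrected fold increase in cell number. Plot retention against doublings as well as hours, since a flask that divides slowly can stay dark longer for that reason alone.

7. Repeat with independently grown parent cultures and compare treatments within each replicate. Flasks from one parent do not capture variation between cultures.

Report a reproducible difference at equal doublings as an effect on persistence after release, provided the flasks without tetracycline stay silenced. If the curves agree, report no detectable effect. There is no need to sort cells beforehand.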